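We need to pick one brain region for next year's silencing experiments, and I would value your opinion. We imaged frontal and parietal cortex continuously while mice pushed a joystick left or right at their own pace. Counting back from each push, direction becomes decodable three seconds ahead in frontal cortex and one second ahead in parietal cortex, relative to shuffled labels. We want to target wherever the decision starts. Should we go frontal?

Hold off, because frontal activity may just fluctuate more slowly. Counting back from pushes turns persistence into apparent lead time, which shuffles miss.

For each region, cut past-only windows evenly across all waits. Forecast left, right or no push at several horizons, preserving natural frequencies, and compare held-out log-loss gains for direction.

Then simulate each region's dynamics, triggering pushes from direction-associated states through an independent random gate at the observed rate. If the two-second gap reappears, it cannot justify your target. These checks remain unvalidated on recordings, so pilot the silencing first.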